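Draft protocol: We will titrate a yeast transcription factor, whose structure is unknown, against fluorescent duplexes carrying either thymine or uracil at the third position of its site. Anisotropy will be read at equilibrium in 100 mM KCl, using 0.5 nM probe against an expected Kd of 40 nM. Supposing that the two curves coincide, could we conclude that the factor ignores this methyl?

Comments: The usual fear, that excess probe will make different affinities look alike, doesn't apply with probe eightyfold below Kd.

What remains is that you disable one component and observe only the finished state. Anything else that can produce that state will make the component look unnecessary. Bacteria deprived of the disulfide-forming enzyme DsbA, for instance, still oxidise some of its targets, probably using air, so those targets get overlooked.

Here the finished state is bound DNA, and the other route would be a shift in the complex that repays the lost energy. Coincident curves could then lead you to deny a real contact. A phage repressor can tolerate uracil at a methyl it recognises, apparently in this way. Whether your factor does so is open, and the curves alone would show only little net effect on affinity. To go further:

1. Add C:G and 5-methyl-C:G duplexes, make all four about 60 base pairs long, and measure them in replicate.
2. Digest end-labelled T, U and methyl-C duplexes with DNase I, alone and with saturating factor.
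3. Compare the free lanes first. Differences confined to bound lanes indicate an altered complex.
4. Accept the negative only if cytosine methylation also has no effect, binding stays specific and the footprints match.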